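A hasty reader would take the nonfluorescent fibroblasts from a recently injured reporter mouse heart to be unactivated. Many already contain the activation protein, and the reporter has probably just not caught up. Comparing bright with dark cells therefore makes activation seem to change less than it does.

A similar slip occurs in developing cortex. Neurons that take up no tracer from lower brain regions are assumed to project elsewhere, yet small injections miss the earliest-born group, and the inferred birth order can flip. The mechanisms differ, but each method leaves part of its target untouched and unrecognised.

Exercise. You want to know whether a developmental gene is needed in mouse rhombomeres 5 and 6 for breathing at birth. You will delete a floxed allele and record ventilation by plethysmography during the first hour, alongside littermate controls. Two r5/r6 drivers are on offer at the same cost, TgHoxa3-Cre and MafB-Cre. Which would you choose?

Solution. The design presumes that a deletion fills a named territory. Wherever some of a target escapes, it can carry on working and hide the effect. Progenitors that retain the gene correspond to the dark fibroblasts and untraced neurons. If they supply essential breathing neurons, the pups will breathe and the gene will be wrongly dismissed. A later harvest can help in the heart, but recording later won't extend a driver's territory.

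Choose MafB-Cre. The labels on the two lines conceal a difference: TgHoxa3-Cre recombines r5 and rostral r6 but spares caudal r6, while MafB-Cre covers all of r6. That can separate survival from death at birth. Cross both, and Egr2-Cre, to the same reporter, and measure at E11.5 how far each extends behind the Egr2-Cre r5 stripe. If breathing fails, check for late Cre expression in the affected neurons. If it is normal, accept the negative only with full coverage confirmed.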